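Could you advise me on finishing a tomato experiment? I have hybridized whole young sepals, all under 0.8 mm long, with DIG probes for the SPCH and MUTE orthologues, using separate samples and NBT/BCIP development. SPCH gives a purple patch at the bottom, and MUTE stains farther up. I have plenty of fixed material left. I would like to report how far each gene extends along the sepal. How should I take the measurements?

Use your spare material for tyramide-amplified fluorescence before measuring. NBT/BCIP can show a strong basal patch while missing scattered SPCH cells above it, which would shorten the domain and understate its overlap with MUTE. This applies even with one probe per sample.

Hybridize your DIG probes as before, including sense controls. After stringency washes, quench with hydrogen peroxide and block. Apply mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, washing after each. Develop with Alexa Fluor 488 tyramide under conditions that leave the controls blank. Clear for two days in ClearSee with 1% Calcofluor White, then collect confocal stacks along the entire sepal.

Score epidermal cells containing clustered dots, divide each cell's distance from the base by sepal length, and compare the two genes in similarly sized sepals.

The evidence for missed cells is limited and comes from leaves, so your sepals may show no discrepancy. Comparing the stacks with your purple specimens will tell you.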